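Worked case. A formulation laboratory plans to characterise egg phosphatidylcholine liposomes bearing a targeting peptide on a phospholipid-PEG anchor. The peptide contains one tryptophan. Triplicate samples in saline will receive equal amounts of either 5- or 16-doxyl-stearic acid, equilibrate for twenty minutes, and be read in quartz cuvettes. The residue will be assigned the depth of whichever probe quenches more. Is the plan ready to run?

The assignment rule assumes that a group carried on a mobile chain stays where a diagram puts it. In a fluid environment, such a group explores a broad region, and its excursions can produce signal that is mistakenly attributed to its home position.

Here the wide-ranging group is 16-doxyl. For PEG-linked peptides anchored in POPC, it can quench a tryptophan exposed to water even when 5-doxyl does not, probably by rising to the interface. These liposomes are similar enough to warrant suspicion. The laboratory might declare its targeting peptide buried and redesign a sound formulation.

The plan therefore needs amending, so that a response to 16-doxyl alone is recorded as "depth not determined". Three measurements should decide the location. Acrylamide titrations with and without liposomes test water exposure, and need an untagged control because the quenching constant can fall by about a third without any binding. Emission spectra test for the blue shift and brightening that usually accompany burial. An independent assay, such as the di-8-ANEPPS excitation ratio, tests whether the peptide is attached at all. An attached peptide that stays accessible and emits near 350 nm should be drawn with its anchor in the bilayer and its tryptophan outside the core.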